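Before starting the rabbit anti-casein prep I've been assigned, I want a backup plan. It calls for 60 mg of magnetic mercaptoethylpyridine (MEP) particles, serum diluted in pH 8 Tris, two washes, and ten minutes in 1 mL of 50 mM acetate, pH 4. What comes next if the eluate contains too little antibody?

That's a heavy slurry in one dose of weak eluent. When binding sites are plentiful and liquid scarce, rebinding competes strongly with escape. A poor eluate could therefore mean that my antibody is still in the pellet, and starting over would throw it away.

I'll keep the particles. More acid is tempting, but acetate strength and particle concentration can be the bigger levers. Thinning from my 60 mg/mL to 20 may still give under 20% with 50 mM, whereas 0.5 M can then give around 75%, probably by buffering better or weakening binding through salt. The price is purity nearer 75% than 95%.

My backup is thus 3 mL of 0.5 M acetate, pH 4, for ten minutes, repeated if needed. Other groups get mixed results, so I'll first check 0.05 to 1 M on aliquots at that density, judging by an antibody assay and an albumin gel.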